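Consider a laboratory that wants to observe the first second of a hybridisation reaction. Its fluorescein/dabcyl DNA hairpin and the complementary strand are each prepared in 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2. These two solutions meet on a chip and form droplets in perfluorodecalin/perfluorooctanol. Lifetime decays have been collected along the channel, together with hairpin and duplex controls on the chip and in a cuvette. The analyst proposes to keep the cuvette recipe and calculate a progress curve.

The analyst can proceed as proposed. Carrying over a cuvette buffer causes trouble in this oil when the buffer is low in salt, because the hairpin's decay can then be distorted in droplets while appearing normal in bulk. Here both streams already contain 150 mM NaCl, the recommended starting level, and mixing cannot lower it. There is no reason to reformulate the buffer or change the surfactant.

The analysis begins with the routine look at the controls, which should agree between formats and remain constant along the channel. Each observation distance is then divided by the measured droplet speed to give a reaction time. The hairpin and duplex references are scaled so that the amplitudes of each sum to one, and they are held fixed in the model F = (1−α)F_start + αF_product, convolved with the instrument response.

Provided that the hairpin's conformers exchange much faster than they hybridise, α is the product fraction. If the residuals show no pattern, a plot of α against time is the required progress curve.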